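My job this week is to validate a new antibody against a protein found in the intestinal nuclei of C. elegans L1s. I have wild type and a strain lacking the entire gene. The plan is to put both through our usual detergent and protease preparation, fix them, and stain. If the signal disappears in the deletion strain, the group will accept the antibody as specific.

I should stop each strain's pronase digest by its appearance, even if the two times end up far apart. That means checking 1–2 µL from both tubes every few minutes and watching for fragments and single cells to begin building up. When a tube gets there, its 100 µL digest receives 900 µL of L-15 containing fetal bovine serum, and I write down the time before washing and fixing.

This matters because the result we hope for, a blank knockout, is also what an impermeable worm gives. Having no reported cuticle defect guarantees nothing: one strain may open in 7 minutes while another takes 15–30. By borrowing the wild-type time, I could approve a nonspecific antibody. Giving both a long digest could destroy the faster strain.

I will also co-stain for a ubiquitous nuclear antigen to confirm entry, particularly as these timings are just one group's working experience. If the knockout remains unbroken at 30 minutes, its blankness proves nothing, and I will try an independently made deletion.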